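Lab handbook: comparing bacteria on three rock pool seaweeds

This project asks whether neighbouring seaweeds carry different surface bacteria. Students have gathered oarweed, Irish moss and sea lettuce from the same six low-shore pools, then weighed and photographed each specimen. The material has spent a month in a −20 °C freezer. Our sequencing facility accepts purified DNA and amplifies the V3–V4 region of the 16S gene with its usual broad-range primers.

The priority is to separate intact bacteria from the host before extracting DNA. Swabbing looks harmless, but it tears surface cells, and these primers amplify the chloroplast DNA released. Washing can reduce this even after freezing.

1. Thaw specimens and trim away holdfasts and growth zones. Cut 1.5–5 g into matching pieces so that samples are comparable.
2. Immerse them in sterile phosphate-buffered saline with 1% BFR Peroxyvir, a blend of detergents, enzymes and active-oxygen compounds. Saline alone detaches little. Test any replacement product, because DNA from burst bacteria will not pellet.
3. Give them two hours on a shaker at 25 °C and 180 rpm to lift the biofilm.
4. Centrifuge at 300 × g for 15 minutes and transfer the supernatant. Algal debris settles while most bacteria stay suspended.
5. Centrifuge the supernatant at 10,000 × g for 10 minutes at 4 °C. Keep this pellet, which holds the bacteria.
6. Extract without beads, since bead-beating kits tend to raise chloroplast carryover. Start with GeneJET Genomic for Irish moss and sea lettuce. For alginate-rich oarweed, try QIAamp Fast DNA Stool, as purity counts for more than quantity. Run both kits on some material from each host so that kit effects are not mistaken for host effects.
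7. Amplify each extract undiluted, tenfold diluted and hundredfold diluted. If only dilutions work, inhibitors remain and further purification is needed.
8. Submit reagent blanks, because scant DNA magnifies contamination.
9. Validate with triplicates of each species, comparing bacterial reads, taxa shared by all replicates and the chloroplast fraction, f. Where host fluorescence allows, inspect SYTO9-stained surfaces before and after washing. The evidence is limited, green algae may show no chloroplast benefit, and nobody yet knows which method gives the truest profile.
10. Request total reads equal to desired bacterial reads divided by (1 − f). Expect red algae to need the largest allowance.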